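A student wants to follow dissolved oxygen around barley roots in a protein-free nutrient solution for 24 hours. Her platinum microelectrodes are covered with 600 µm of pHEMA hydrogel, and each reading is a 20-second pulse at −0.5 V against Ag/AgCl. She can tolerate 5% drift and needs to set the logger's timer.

**Why not simply wait two minutes for oxygen to diffuse back?**

Replenishment does not ensure stability. Pulsing that often can itself raise the current magnitude by about two thirds in a day, mimicking rising oxygen.

**What should determine her interval?**

The total pulse count should. At roughly 0.1% gain per pulse, 5% allows 50 pulses, or about one every 30 minutes. Hourly readings leave more margin.

**Can she rely on that rate?**

It rests on little evidence, so she should first compare her schedule with hourly pulsing for a day at constant oxygen and temperature.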